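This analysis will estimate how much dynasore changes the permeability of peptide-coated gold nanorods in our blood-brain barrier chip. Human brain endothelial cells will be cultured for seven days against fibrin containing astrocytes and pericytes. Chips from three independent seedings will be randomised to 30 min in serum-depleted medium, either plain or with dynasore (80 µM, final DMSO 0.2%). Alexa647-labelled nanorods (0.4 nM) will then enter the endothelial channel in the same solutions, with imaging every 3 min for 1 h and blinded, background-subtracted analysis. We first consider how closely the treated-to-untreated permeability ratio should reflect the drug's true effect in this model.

If this ratio turned out wrong despite tidy controls, I would look first at what differs between the arms besides dynasore. Only the treated chips receive DMSO, and randomisation and blinding cannot separate the two. Could the solvent change transport enough to matter? At 0.2%, or about 28 mM, for 90 minutes, it is within the range endothelial cultures usually tolerate well. Appreciable membrane and junction disruption generally needs percent-level concentrations. To explain something like a halving of permeability, it would have to alter transport by tens of percent, whereas my rough expectation is a few percent. It would matter mainly if the observed effect were marginal.

I would next ask whether the fluorescence entering the gel really represents nanorods. Free Alexa647 or shed peptide would survive background subtraction and cross largely independently of dynamin, pulling the ratio towards one. Because small molecules cross much faster, even a small free fraction could count. However, with a purified, stably attached label and only an hour in serum-depleted medium, I have no particular reason to expect it to dominate. Measuring fluorescence in a particle-free filtrate would check this easily.

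The remaining conditions favour a fair comparison. Both arms undergo the same serum depletion, which also limits loss of dynasore to protein binding, and the reversible inhibitor stays present throughout imaging.

I therefore expect the ratio to reflect dynasore's effect in this model reasonably closely, with any solvent bias smaller than chip-to-chip variation. Adding 0.2% DMSO to the untreated medium is a cheap improvement, but its absence is unlikely to change the conclusion. A clear reduction can be attributed to dynasore, as its net effect on nanorod permeability.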